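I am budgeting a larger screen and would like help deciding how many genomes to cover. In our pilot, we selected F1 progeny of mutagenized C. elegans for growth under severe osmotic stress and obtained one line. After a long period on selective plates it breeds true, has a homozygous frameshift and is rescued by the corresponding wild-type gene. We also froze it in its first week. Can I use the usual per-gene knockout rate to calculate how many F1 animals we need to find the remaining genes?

Establish the pilot founder's genotype before setting the budget, by sequencing the first-week stock and retaining its heterozygous calls. Your calculation assumes that one hit makes an F1 survive. Two recessive loss-of-function hits can also do so together. For a particular pair, the frequency is then roughly the product of two mutation rates, so your estimate could be too small by orders of magnitude.

The current line cannot settle this. Selection may have fixed a frameshift that suffices when homozygous while an essential-gene partner was eliminated. With nothing maintaining that partner, only about 6% of fertile animals carry it after five selfing generations. What remains breeds true and is rescued by one gene.

First, prepare DNA from the early, unbackcrossed worms and sequence it with the starting strain. Keep missense, nonsense, splice and frameshift variants, including those at low fractions, in essential genes or absent from today's line.

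Second, map the trait and run RNAi on every remaining candidate in stressed wild-type animals. Continue past the known gene, and regard negative results as unresolved.

Third, engineer the frameshift into a clean strain and test both zygosities. If heterozygotes grow like the founder, skip the partner search and use your single-hit calculation for genes that behave similarly.

Fourth, if they fail, compare candidate double heterozygotes with each single under the pilot conditions. Plate generously, because growth may be rare and poor. Survival restricted to doubles argues for two hits, and an F2 screen would then be a cheaper route to viable recessive mutants, although it would tend to miss essential partners.

Finally, budget for freezing every new founder's first descendants, balancing lethal or sterile alleles and genotyping thawed stocks. Partner loss has very little documentation, so there is no dependable rate for it to put in your proposal.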